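To gauge water movement around cerebral vessels, radiologists calculate an MRI ratio called ALPS. Nerve fibres crossing the measured region raise it too, without showing on ordinary maps. Brains with different wiring can therefore seem to differ in fluid movement.

Geneticists count interaction partners to learn whether disease genes are distinctive. Those genes favour certain biological functions, which have unusual connections regardless of disease, so random controls usually exaggerate the contrast. In each case, a background characteristic is read as the property of interest.

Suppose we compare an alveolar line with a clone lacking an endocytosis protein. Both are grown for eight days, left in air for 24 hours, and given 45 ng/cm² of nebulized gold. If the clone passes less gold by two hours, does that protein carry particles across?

The groups may differ in background as well as by design, and the score would combine both. Our equivalent of wiring or gene function is the surface liquid each culture makes. Should the clone's be deeper, dilution and distance could mimic a transport defect. Treat this as a suspicion to test.

1. Before exposure, pipette the liquid from about ten spares per line. Depth (µm) is 10 × volume (µL) / area (cm²).
2. Assay apical rinses, cells and basal medium separately at two and 24 hours.
3. If the clone has deeper liquid and retains gold there, equalize depths, recheck the barrier, and see whether the lag survives.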